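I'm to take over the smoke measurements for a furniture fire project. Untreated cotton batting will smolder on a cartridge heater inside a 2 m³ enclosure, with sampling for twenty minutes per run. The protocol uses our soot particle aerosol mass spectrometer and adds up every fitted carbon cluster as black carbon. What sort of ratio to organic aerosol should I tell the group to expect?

With no flame, there ought to be little soot. But I'll be identifying heat-sensitive material by heating it, and assuming that nothing happens except evaporation. Aggressive conditions can reach beyond their intended target, and the by-products get recorded as though they belonged. I remember that hydrochloric acid, used to unmask one group on an electron-rich ring, can also trade the ring's bromine for chlorine, giving an impurity that's easily overlooked.

For me, the side reaction would be the laser turning organic smoke into refractory carbon. That's the probable reason why smoldering duff can give ratios around ten times too high. Cotton is a different fuel, so I can't promise that factor, but I suspect that our protocol would overstate its soot.

I'll tell the group to expect a low true ratio, and provisionally calculate it from C₁⁺–C₄⁺ only, with a four-ion calibration and laser-on organics. C₅⁺ stays out, since it leads the excess in duff. If C₅⁺–C₂₅⁺ approaches 90% of the cluster signal, that will strengthen my suspicion. To settle it, I'll collect thermal-optical filters and see which sum matches elemental carbon over 1.8 times vapor-corrected organic carbon.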